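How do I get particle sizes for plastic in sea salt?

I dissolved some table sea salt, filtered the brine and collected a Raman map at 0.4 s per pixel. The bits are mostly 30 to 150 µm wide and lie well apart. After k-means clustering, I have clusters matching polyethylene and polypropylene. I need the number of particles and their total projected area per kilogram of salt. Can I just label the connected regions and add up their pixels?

You can, but both answers will probably be low. At that exposure, rims and sometimes entire fragments give spectra too poor to join a polymer cluster. You might keep only half the particles and a third of the area. Patchy assignment can also turn one fragment into several, so no fixed multiplier repairs the count.

Let the camera do the sizing. Take a darkfield picture in which your smallest fragment covers more than about 50 pixels. Blur it slightly, then threshold against the Gaussian-weighted local mean minus a constant, trying windows of 49 pixels for large objects and 9 for small ones. Adjust the settings until the outlines agree with several images you have traced yourself.

Next, give each object about 20 s of Raman acquisition near its middle and search your library. Count the plastic matches, add their photographed areas, and divide both totals by the salt mass.

Not every lab sees the same shortfall. To find yours, divide the mapped polymer area by the photographed area of confirmed plastic in the same field.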